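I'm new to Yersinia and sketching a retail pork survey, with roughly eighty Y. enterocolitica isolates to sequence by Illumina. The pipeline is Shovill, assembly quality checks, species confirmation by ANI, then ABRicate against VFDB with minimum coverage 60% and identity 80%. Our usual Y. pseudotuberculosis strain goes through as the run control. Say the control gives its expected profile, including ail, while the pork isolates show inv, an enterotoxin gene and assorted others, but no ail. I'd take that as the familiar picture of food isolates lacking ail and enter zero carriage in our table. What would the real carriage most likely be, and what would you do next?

Retail pork often yields mostly biotype 1A, which usually lacks ail, so a low frequency would be believable. But pigs are also the main reservoir of pathogenic bioserotype 4/O:3, which carries it. Zero among eighty makes me want to know whether the search could have found the gene.

Assembly failure is an unlikely explanation, since ail is short and chromosomal and the assemblies are checked. Loss of the virulence plasmid in culture would not remove it, and 60% coverage is forgiving. Identity worries me more. ABRicate compares nucleotides, and an 80% cutoff works when the database holds a close relative of the allele sought. Its VFDB set contains representative genes, not necessarily one from every species. The ail sequences of Y. pestis and Y. pseudotuberculosis are nearly identical, whereas the Y. enterocolitica version is diverged enough to risk falling below that cutoff. If the installed entry comes from Y. pestis, the control would pass while true positives from pork went unreported. I cannot confirm which entry is installed, but this control does not exclude the problem, and finding inv says nothing about the ail reference.

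The enterotoxin hit offers a clue. If it is ystB, that points to biotype 1A and probably a real absence. If it is ystA, that points to a pathogenic lineage, where missing ail would be very suspicious.

My expectation is that real carriage is above zero and roughly equals the fraction carrying ystA. That is probably a minority for ordinary cuts, but could be most isolates if tongues or offal dominate or isolation favours pathogenic strains. Before entering a number, I would search the assemblies again using ail from Y. enterocolitica 8081, and put a known ail-positive 4/O:3 genome through both the original and revised searches.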